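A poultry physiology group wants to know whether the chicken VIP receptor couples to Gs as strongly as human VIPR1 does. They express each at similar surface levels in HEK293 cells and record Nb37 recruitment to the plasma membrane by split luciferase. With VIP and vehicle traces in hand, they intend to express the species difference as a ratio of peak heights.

A quick ratio of peaks could mistake a difference in Gq/11 coupling for a difference in Gs. Light reports Nb37 at the membrane, and either family can drive that recruitment.

Let L₀ be a well's mean baseline, d its drift, and S and Q the agonist-driven Gs and Gq/11 contributions. If they add, then at each time:

L/L₀(vehicle) = d

L/L₀(VIP) = d + S + Q

Subtracting vehicle leaves Δ = S + Q. The species ratio therefore contains two unknown Q terms, which need not cancel. Human VIPR1 produces its Q early, where it can inflate the peak.

To obtain S, set Q to zero. Expose the cells to the Gq/11 inhibitor YM-254890 at 1 µM for 30 minutes at 37°C and throughout recording. Run matched 0.1% DMSO alongside, giving each pretreatment its own vehicle wells. Then:

S ≈ Δ(inhibitor)

Q ≈ Δ(DMSO) − Δ(inhibitor)

Compare the species using S. Crosstalk could break the assumed additivity, and the chicken receptor's Q cannot be inferred from the human one, so examine both full curves for each.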